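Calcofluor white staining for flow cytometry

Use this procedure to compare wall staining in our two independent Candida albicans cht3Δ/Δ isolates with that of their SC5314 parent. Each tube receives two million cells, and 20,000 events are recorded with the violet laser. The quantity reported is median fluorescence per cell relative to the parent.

1. Streak every strain on Winge agar (w/v: 0.3% yeast extract, 0.2% glucose, 2% agar) for 24 hours at 30°C. This should prevent the chains that mutants form in YPD broth, which read as single, overly bright events.
2. Restreak on the same agar for 14 hours at 30°C to obtain fresh cultures of matched age.
3. Scrape directly into PBS, wash, and resuspend. Avoid liquid subculture, since YPD restores clustering and liquid Winge can induce filaments.
4. Count cell bodies per particle across a few hundred particles, using broth-grown mutant as a clustered control. The plate method rests on limited qualitative evidence, so confirm that the mutants match the parent.
5. Count, stain and acquire. Gate on area versus width in forward and then side scatter, and check that singlet fractions agree, because heavy gating can select atypical cells. If clusters remain, measure individual cells microscopically.
6. State the medium and growth phase with the result. Staining differences in broth can be real and still be absent on plates.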